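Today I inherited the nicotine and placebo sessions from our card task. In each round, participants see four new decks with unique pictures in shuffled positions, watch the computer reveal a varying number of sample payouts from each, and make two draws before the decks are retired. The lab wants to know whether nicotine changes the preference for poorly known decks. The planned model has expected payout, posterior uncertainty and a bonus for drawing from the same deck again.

My first question is whether one repetition term is enough. It can fail in long games with persistent options, where people keep returning to things they picked several turns earlier. That habit looks like avoidance of uncertainty, so a drug effect on it can obscure a drug effect on exploration. There I would fit a decaying choice trace and let the drug alter its weight and rate.

These decks last for only two draws, though. At the first, none has ever been chosen. At the second, the previous choice is the entire history. No older choices of these decks exist for a trace to remember, and its rate could not be separated from its weight. The planned model is the right one.

I will compute each deck's posterior mean μ and standard deviation σ from the payouts seen so far, then fit P(i) ∝ exp[β(μ_i + φσ_i + ρR_i)]. R is 1 only on second draws, for the deck just picked. I will estimate hierarchical nicotine shifts on β, φ and ρ, run the usual recovery check, and report the shift in φ with its interval.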